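Find a product of the expected mass, and you might think that you have identified an enzyme's function. But the spare iron in an oxygenase assay can leave you with an isomer of the real peroxide product, probably by splitting its oxygen–oxygen bond.

Or take DNA footprinting. Reactions intended to cut at purines also cut at aminoallyl-dU, a thymine replacement, and nobody knows how. Count those bands as guanines and you misread the protection. The chemistries differ, but both procedures create something that gets read as genuine.

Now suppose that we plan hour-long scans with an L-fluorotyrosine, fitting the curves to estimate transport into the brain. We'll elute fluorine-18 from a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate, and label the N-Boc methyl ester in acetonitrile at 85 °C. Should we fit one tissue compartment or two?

Both models assume that a vigorous preparation yields one species, when such steps can yield several. Our spare iron is base from the resin, and our unexpectedly reactive site is the alpha carbon, which probably loses its proton. We would inject almost as much D as L, and might mistake their differing kinetics for a second compartment.

So fix the synthesis first. Tosylate hardly saves an N-Boc methyl ester, and bicarbonate makes the eluate more basic, so rinse with 2 mL of water only. The protecting groups appear to be the stronger lever. Choose N-trityl with a tert-butyl ester, and measure enantiomeric excess before and after labeling by chiral HPLC.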